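A protein's functions share structural parts, so a mutation chosen to remove one often removes another, inflating the apparent importance of the first.

The Rev protein of a horse virus carries RNA out of the nucleus. A mutation used to prevent Rev molecules from associating also disturbs their nuclear localization. Export then fails even for RNAs that tolerate poor association, and every repeat gives the same misleading answer.

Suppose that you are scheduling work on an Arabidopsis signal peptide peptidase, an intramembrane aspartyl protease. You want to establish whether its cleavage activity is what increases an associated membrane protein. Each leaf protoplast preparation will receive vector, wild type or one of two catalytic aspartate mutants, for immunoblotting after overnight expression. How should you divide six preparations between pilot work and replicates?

As with Rev, replication cannot reveal what else a mutant has lost. In mammalian SPPL2c, either aspartate mutation also weakens protective binding to an uncleaved partner. The plant enzyme may share this property, in which case six repeats would give a precise but false case for proteolysis. Rev's location can be partly repaired with an added targeting signal, whereas here you need another way to stop cleavage.

1. Reserve about two preparations for screening PAL-motif substitutions, which preserve both aspartates. Choose one with normal expression and localization and no detectable cleavage of a known substrate.
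2. Run it beside the original constructs in the remaining preparations.
3. Measure binding by co-immunoprecipitation, corrected for target recovery.
4. Calculate R = (mutant − vector)/(wild type − vector), adding replicates if its interval is wide.
5. Treat R near one for any inactive mutant as showing that cleavage is dispensable. If all are near zero, favor proteolysis only when binding survives.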